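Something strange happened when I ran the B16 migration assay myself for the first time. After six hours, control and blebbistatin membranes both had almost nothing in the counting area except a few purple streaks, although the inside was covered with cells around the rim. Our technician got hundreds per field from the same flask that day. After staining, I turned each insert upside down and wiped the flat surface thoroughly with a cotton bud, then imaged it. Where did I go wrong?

You almost certainly wiped off the cells you wanted to count. Migrated cells sit on the underside of the membrane, which is the flat outer surface facing you when the insert is upside down. The swab should go inside the cup, to remove the cells that didn't cross. The purple streaks are what was left of your migrated cells, and the cells inside are the unmigrated ones. Your technician's result shows that the flask was fine.

Those membranes can't give you a usable count, so you'll need to repeat the run, but keep the same seeding density, attractant and six hours. At the end, rinse gently in PBS, fix for 15 minutes in 4% paraformaldehyde or 10 minutes in methanol, and stain in 0.1 to 0.5% crystal violet for 15 to 20 minutes, or follow your technician's usual recipe. Dip in water until the excess dye is gone.

Then hold the insert upright, as it sits in the plate, and gently rotate a damp cotton bud against the inside floor. Repeat with fresh buds until one comes out clean, using a fine tip around the rim, where cells tend to escape. Press lightly so the membrane doesn't stretch or come loose. Protect the underside throughout by holding the insert by its top edge, and air-dry it on its side rather than standing it on tissue.

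Image five or so fields at the same positions on each insert, away from the rim. If you're unsure which side a cell is on, focus through the membrane using the pores as a landmark. On an inverted microscope with the insert upright, migrated cells lie in the plane nearest the objective.

Include a spare control insert next time, and swab and inspect that one first, ideally with your technician watching. Look at it before and after swabbing. You should see one layer of cells disappear and hundreds per field remain, and then you can safely do the rest.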